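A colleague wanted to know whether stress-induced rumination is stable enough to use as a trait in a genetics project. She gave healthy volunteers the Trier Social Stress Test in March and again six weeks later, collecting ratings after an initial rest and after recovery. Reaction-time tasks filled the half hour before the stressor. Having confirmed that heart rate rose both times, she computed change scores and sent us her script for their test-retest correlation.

Correlating the two change scores is standard, but it assumes that both visits induced rumination, which heart rate cannot establish. On repeat exposure, hardly anyone may rise reliably above an early baseline, and around a third of habitual ruminators may fall reliably below it. A poor correlation could thus reflect a changed induction.

She should first plot raw scores by visit and trait group. She should then calculate (post − pre) / (SD × √(2 × (1 − r))), taking SD from baseline and r as the questionnaire's reliability, with the same divisor throughout. Values beyond ±1.96 mark reliable increases or decreases, each expected in about 2.5% by chance. A higher second baseline would suggest anticipation.

Even plentiful decreases would not prove reversal. Scores might have dropped during the reaction-time tasks and climbed under stress, although this is unconfirmed for repeat visits specifically. Her ratings cannot tell. Before accepting or rejecting the trait, she should pilot both visits with an additional rating immediately before stress and check each against both baselines.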